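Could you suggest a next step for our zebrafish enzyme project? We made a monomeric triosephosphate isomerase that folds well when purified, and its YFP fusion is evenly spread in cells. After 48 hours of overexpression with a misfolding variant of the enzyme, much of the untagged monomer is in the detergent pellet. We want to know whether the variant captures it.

An overexpressed protein can pellet without anything capturing it. Untagged human SOD1 monomer F50E/G51E becomes about as insoluble as the disease mutant A4V after 48 hours in HEK293FT cells, despite folding well and looking soluble as a fluorescent fusion. Your enzyme may differ, so express it alone, untagged, keeping cells, expression level, timing and detergent unchanged. Divide pellet signal by supernatant signal, and do likewise for wild type and the misfolding variant. Pelleting can report capture only if the monomer's own ratio is near that of wild type.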